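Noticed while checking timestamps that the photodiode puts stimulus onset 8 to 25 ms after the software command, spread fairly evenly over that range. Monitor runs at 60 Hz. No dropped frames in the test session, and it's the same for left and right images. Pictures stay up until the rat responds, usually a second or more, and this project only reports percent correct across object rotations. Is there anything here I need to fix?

No, there's nothing to fix. At 60 Hz a frame lasts 16.7 ms, so a command arriving at a random point in the refresh cycle waits anywhere from zero to one frame. That explains your even 17 ms spread, and the remaining 8 ms is an ordinary fixed delay from the display and the scan reaching the photodiode.

Since the pictures stay up until the rat responds and timing is the same on both sides, this won't affect percent correct across rotations. Note the measured range in your methods and carry on. If you later add neural recordings or need precise reaction times, record the photodiode on every trial and use it as stimulus onset.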